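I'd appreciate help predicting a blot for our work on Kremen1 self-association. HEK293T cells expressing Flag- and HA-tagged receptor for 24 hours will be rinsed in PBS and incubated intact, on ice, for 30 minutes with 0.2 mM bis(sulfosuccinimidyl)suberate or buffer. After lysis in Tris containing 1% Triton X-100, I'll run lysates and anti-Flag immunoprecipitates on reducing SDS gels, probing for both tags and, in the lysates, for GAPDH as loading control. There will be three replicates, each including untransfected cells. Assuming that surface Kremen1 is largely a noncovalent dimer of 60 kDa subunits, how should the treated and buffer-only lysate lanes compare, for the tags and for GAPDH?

Bis(sulfosuccinimidyl)suberate, or BS3, joins primary amines lying within roughly a nanometre of each other, using amide bonds that survive SDS and reduction. Its charged sulfonate groups keep it from crossing an intact plasma membrane, so it reacts with extracellular domains.

Could it get inside and produce large bands by linking proteins indiscriminately? That would take widespread membrane damage or reagent remaining active after lysis. Thirty minutes on ice at 0.2 mM is mild, and the cold largely stops endocytosis. At lysis, Tris at a usual 20 to 50 mM supplies at least a hundredfold excess of competing amine. A few dead cells will contribute too little to change the pattern.

For both Flag and HA, the buffer-only lanes should therefore show monomer at about 60 kDa, because SDS separates the noncovalent dimer. The treated lanes should gain a band at roughly 120 kDa, with a corresponding loss of monomer. Expect plenty of monomer to remain, since crosslinking is incomplete and receptor in the ER and Golgi is out of reach. The dimer fraction on the blot will thus understate dimerisation at the surface. Untransfected cells should show neither band.

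GAPDH should run as a single band at about 36 kDa, equally strong in treated and buffer-only lanes. It is a cytosolic tetramer that BS3 would readily crosslink if given access, so its unchanged band also confirms that the reaction stayed outside.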